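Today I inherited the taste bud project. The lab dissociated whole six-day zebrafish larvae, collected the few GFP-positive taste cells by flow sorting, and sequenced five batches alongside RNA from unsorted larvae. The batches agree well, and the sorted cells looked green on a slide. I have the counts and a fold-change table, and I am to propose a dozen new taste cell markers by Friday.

Before choosing anything, I need to know which organ each leading gene comes from. These larvae have a working pancreas, and digestive cells can pass both the gate and the slide check through autofluorescence or faint reporter expression. That would happen in all five batches alike. Enzyme transcripts are so abundant that even a few overrepresented cells give large ratios, while background flattens the ratios of modest taste genes.

I will annotate the top genes by tissue, treat any run of trypsin, elastase and chymotrypsinogen as suspected co-sorting, and flag whatever rises and falls with them across batches. Then I will look up known taste-restricted markers. If they sit a couple of hundred rows down, I will search that far.

Friday's dozen will be candidates until in situ hybridization in intact larvae places them in taste buds, and I expect many to drop out. I cannot settle this by qPCR on the sorted RNA, because it contains the same stray transcripts.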